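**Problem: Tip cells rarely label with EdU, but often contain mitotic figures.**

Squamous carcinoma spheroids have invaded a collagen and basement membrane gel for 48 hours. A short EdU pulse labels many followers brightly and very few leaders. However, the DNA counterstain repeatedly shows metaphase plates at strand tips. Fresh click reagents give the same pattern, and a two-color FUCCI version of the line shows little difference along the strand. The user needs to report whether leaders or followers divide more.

The mitoses lie ahead of the DNA synthesis, which is the pattern expected when cells replicate as followers and move up during G2. Both stains may be correct. FUCCI can look even because it merges rearward S cells with forward G2 cells.

**Test.** Identify G2 cells by cytoplasmic cyclin B1 and absent phospho-histone H3. Plot G2/S against rank, using EdU for S. Stationary cells with uniform phase lengths give a flat line, whereas drift raises the tip end.

Next, vary the pulse between 15 and 120 minutes, fixing at once. Under drift, newly arrived, EdU-positive G2 cells resemble the S distribution, while older, EdU-negative ones gather in front. Allow for some late S contamination of the youngest group.

**Verify.** Reports from different laboratories conflict, and slow mitosis at the tip would also accumulate metaphases. Record your strands live and divide the divisions at each position by the cell-hours observed there.

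**Report.** Use that rate to compare leaders with followers, and describe the EdU profile as the location of DNA synthesis.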